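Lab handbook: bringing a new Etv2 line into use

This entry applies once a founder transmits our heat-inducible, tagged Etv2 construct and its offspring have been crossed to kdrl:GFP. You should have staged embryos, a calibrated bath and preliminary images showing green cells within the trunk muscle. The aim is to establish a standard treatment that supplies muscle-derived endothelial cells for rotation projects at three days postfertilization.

1. Begin with one 30-minute shock at 38.5°C at 24 hours. Natural Etv2 expression peaks at specification and then falls. Topping it up seems sensible, but can abolish even the signal from its own target's reporter.

2. Shock separate batches once each at different ages. Fast muscle should respond between about 22 and 30 hours. Later heating brings in no additional fibers, yet the Etv2 it induces can still injure the embryo.

3. Follow the tag, transcript and GFP over time. Expect protein to peak near 3 hours after heating and fade by about 8, as GFP emerges. The transcript lingers, so twice-daily shocks resemble sustained expression.

4. Compare one, two and four shocks, spaced 12 hours apart. This step matters most. Begin all groups at 24 hours and image at 72, with identically treated siblings lacking the construct to reveal effects of heat alone. Expect ectopic cells after one or two shocks and virtually none after four. Adopt the fewest that work.

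5. Inspect intersomitic vessels and hearts in every group. Lost vessel signal suggests toxicity or lost identity, and edema warns of harm. Even one pulse may kill sprouts. Use cell tracking, an apoptosis stain and later imaging to tell death from delay.

6. Verify conversion by lineage labeling and perfusion, because most green fibers never enter a functional vessel. Do not respond to fading with another shock. Those cells may be reverting or dying, and they need VEGF signaling to survive and mature.

7. Reassess whenever the system changes. Support for step 4 is qualitative and limited to ubiquitous Etv2 at one spacing, with no established mechanism. Weaker lines, tissue-specific drivers and factors that maintain identity may behave differently. Human cells in culture can convert over several days of constant ETV2, so include that condition, both with and without withdrawal, and score early and mature markers.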